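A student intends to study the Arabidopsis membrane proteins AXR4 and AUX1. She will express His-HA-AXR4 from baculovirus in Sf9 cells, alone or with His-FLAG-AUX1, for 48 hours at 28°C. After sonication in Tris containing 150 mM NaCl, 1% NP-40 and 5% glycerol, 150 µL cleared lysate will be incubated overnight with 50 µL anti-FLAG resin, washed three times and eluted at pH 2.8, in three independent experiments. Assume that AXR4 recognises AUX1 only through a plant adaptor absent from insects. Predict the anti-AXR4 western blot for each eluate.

Neither eluate should show an AXR4 band beyond, at most, similar faint background. AXR4 should be readily detectable in both input lysates.

When AXR4 is expressed alone, it has no FLAG tag for the resin to capture. In the co-expression sample, the resin captures His-FLAG-AUX1, but the adaptor needed to link it to AXR4 is missing, so AXR4 is lost in the flow-through and washes. The shared His tags do not bind the resin or join the proteins.

Could two abundant membrane proteins come down together anyway? That would require them to remain in the same membrane fragments, aggregates or micelles. Sonication in 1% NP-40 disperses the membranes, and clearing removes large insoluble material. That much detergent gives roughly 100 µM micelles, whereas even well-expressed membrane proteins would be around micromolar or below, so chance sharing is rare. Three washes further reduce carry-over. Abundance alone is therefore unlikely to produce a convincing band.

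The pH 2.8 elution will release AUX1 from the co-expression sample without accompanying AXR4, in all three experiments.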